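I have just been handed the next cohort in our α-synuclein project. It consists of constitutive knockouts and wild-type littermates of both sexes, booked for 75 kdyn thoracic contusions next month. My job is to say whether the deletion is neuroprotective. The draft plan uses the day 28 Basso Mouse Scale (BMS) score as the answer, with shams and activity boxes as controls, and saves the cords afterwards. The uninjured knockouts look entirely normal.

My worry is that BMS reflects both what survives and how strongly it is driven. These mice have altered dopamine signalling, and injury probably makes stepping lean harder on descending dopamine. They could finish a couple of points behind while keeping more axons. Shams would miss a weakness that appears only after injury, and normal activity would not exclude it.

My instinct is to keep dopaminergic drugs away from a recovery experiment, but a direct agonist is the test I need because it bypasses release.

First, I will collect drug-free scores before surgery, on days 1 and 3, and weekly from day 7. Only those go on the recovery curve.

The essential addition comes on days 7 and 14. After scoring both genotypes, I will inject the D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally and have the same blinded raters score again 15 minutes later. They will also note who reaches plantar stepping, at BMS 4 or above. If our model needs a dose pilot, I will cover 0.1 to 2 mg/kg.

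Randomized vehicle groups will account for retesting and lasting drug effects. I will also measure movement time for 10 minutes with and without drug to catch general stimulation. Then I will subtract each pre-injection score from its post-injection score and test the genotype-by-treatment interaction.

If only knockouts improve, briefly and without moving more, I will infer that their circuits probably survive but lack drive. Equal gains would suggest nonspecific facilitation. No gain would leave damage, dose and other transmitters open.

Protection itself needs histology, so I will count axons and neurons out to about 600 µm from the epicentre and analyse by sex. White matter area alone could miss a difference.

The evidence behind this challenge is slim, and rescue would not prove dopamine deficiency. Similarly low-scoring controls would help me check for unequal room to improve. Any therapeutic claim will need temporary suppression after injury.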